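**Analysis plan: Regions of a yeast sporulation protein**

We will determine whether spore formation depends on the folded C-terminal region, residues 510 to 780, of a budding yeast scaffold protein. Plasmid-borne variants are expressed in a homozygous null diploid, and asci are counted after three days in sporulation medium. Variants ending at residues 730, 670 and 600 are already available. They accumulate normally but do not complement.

Our conclusion will rest on new variants ending at residues 495, 502 and 509, which lack the region entirely. The existing variants cannot establish a requirement, because each retains a potentially disabling fragment whose removal could restore sporulation. The likelihood of this is unknown.

We will plot sporulation, as a percentage of wild type, against endpoint. Activity above the empty-vector control in independent transformants will establish dispensability under these conditions, and any reduction will be reported. Failure of all three, with normal abundance and partner binding, will support a requirement.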